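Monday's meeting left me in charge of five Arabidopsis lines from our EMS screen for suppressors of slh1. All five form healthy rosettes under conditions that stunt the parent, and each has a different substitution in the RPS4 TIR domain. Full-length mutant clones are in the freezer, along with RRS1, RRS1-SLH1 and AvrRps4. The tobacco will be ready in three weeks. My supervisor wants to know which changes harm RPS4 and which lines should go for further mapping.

Those three weeks should go into cloning all five changes into RPS4(1–250)-GFP. The freezer stocks alone could send me mapping a suppressor I have already found, because overexpressed RPS4 and RRS1 can produce death despite a damaged TIR domain.

I will infiltrate each fragment by itself, with wild-type fragment and free GFP on that leaf, and look on day three. The full-length clones get two treatments: RRS1-SLH1 with no wild-type RRS1, and RRS1 with AvrRps4. Blot samples for everything must come off before collapse.

If the protein accumulates normally and death repeatedly drops in either format, I will call the allele impaired. That holds even when the fragment is silent and both full-length patches die. A possible passenger has to work in both formats.

Fragments might overcall, as this has had little checking. Before mapping, I will cross discordant and possible passenger lines to rrs1 and rrs1 rps4 knockouts. Stunted offspring with active defenses from the former, and healthy ones from the latter, would pin suppression on RPS4.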